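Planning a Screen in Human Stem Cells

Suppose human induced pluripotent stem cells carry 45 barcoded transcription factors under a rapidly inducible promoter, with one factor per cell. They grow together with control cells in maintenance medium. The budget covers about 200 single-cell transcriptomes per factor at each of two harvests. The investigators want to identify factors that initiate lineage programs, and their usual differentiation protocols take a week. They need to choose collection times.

A factor is detectable only when its cells have responded and enough of them remain to be sampled. Let undifferentiated cells multiply as exp(r × t). If a factor slows division by a and raises the death rate by b, its cells multiply as exp((r − a − b) × t). With Δr = a + b and a mostly undifferentiated pool, the expected sample is approximately

n(t) = 200 × exp(−Δr × t).

Losing one doubling per day means Δr = ln 2 per day. That leaves about 100 cells after one day, 25 after three, and fewer than two after a week. Once expression has clearly shifted, waiting costs cells from the very factors being sought. The main harvest therefore belongs at the earliest clear response.

For potent factors in mouse ES cells in serum/LIF, this means about 24 hours. That timing is not established for human cells, so calibrate it. Induce several known strong and weak factors individually, and record markers, cell counts, and death at 12, 24, 48, and 72 hours. Harvest first when the strong factors clearly respond, and use the second harvest for slower ones. Retain early hits that later vanish, reading their profiles as incipient programs rather than mature identities.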